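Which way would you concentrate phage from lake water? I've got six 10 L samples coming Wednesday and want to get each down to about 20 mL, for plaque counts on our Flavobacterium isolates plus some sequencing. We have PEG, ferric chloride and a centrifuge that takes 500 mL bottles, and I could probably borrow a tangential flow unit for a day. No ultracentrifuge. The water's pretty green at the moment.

I'd borrow the tangential flow unit and finish with PEG. It generally preserves infectivity well and saves you spinning 60 L. Six samples make a long day, so prefilter on Wednesday and book it for Thursday.

1. Keep the water cold and dark, and save 50 mL of each sample for direct plating and enrichment.

2. Remove algae with 20 to 50 µm mesh, then a glass fiber or depth filter, then a 0.45 µm capsule. Get spares, because clogging will be your bottleneck.

3. Concentrate to about 200 mL on a 100 kDa membrane, keeping pressure below about 10 psi. Recirculate 50 to 100 mL of SM buffer with the permeate closed and pool it, since much of the phage sits on the membrane. Allow one to two hours each, depending on membrane area. Clean between samples with 0.1 M NaOH if compatible, and rinse to neutral.

4. Add 10% PEG 8000 and 0.5 to 1 M NaCl, leave overnight at 4 °C, and spin at 10,000 g for 30 minutes. Resuspend gently in 20 mL of SM.

5. Plate promptly, and treat the sequencing portion with DNase before extraction. Skip chloroform, since some Flavobacterium phages contain lipid.

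If the loan falls through, or sequencing is the priority, use ferric chloride. Add 1 mg/L as iron to prefiltered water, wait an hour, collect on 0.8 µm polycarbonate filters, and dissolve the floc in magnesium EDTA buffer at about pH 6. Oxalate in that buffer preserves infectivity better than the usual ascorbate. That dose comes from seawater, and lake water may need up to 10 mg/L, so test a liter first. Direct PEG is only practical for a liter or two per sample.

Before Wednesday, spike some spare water with a known phage to check filter and PEG losses, keeping it away from anything destined for sequencing.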